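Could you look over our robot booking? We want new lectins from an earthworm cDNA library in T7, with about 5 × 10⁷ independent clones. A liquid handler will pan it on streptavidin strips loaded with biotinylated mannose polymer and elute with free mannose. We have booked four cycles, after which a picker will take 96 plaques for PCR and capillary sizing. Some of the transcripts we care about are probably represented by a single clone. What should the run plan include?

Carbohydrate binders displayed on T7 may gain only 10- to 15-fold per cycle, even with sugar elution. Your single clones start at 2 × 10⁻⁸, so four cycles would bring them to 0.1% or less. Your 96 picks would miss a given one at least nine times in ten.

Book eight cycles. The number needed is log(target odds / starting odds) / log(E), where odds are f/(1−f) for clone fraction f and E is the net gain per cycle. For a 10% target, that gives six or seven.

That gain is a thinly supported default, so measure it on your robot. Dilute a known mannose binder into insertless phage at several ratios, down to 2 × 10⁻⁸, and track it by plaque PCR.

Load about 3,000 copies per clone, swap 3% BSA and 5% skim milk every two cycles, and save every lysate. Sequence recurring peaks, then test the purified proteins on a glycan array and against bare streptavidin. Expect few survivors, since extra cycles cannot save clones that competitors outrun.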